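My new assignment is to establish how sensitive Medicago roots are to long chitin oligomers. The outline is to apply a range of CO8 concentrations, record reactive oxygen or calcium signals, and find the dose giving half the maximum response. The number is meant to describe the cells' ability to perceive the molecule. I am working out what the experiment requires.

I need the CO8 to survive while I measure. Root chitinases can break down around half within 10 minutes, so a plain dilution series would confuse perception with destruction. I will give roots 1 mM acetazolamide for 30 minutes, then CO8 still containing 1 mM inhibitor, because living tissue keeps making enzyme. That should enlarge the oxidative burst and bring calcium responses on sooner and at lower doses. I will repeat every dose with solvent alone and report both EC50 values, remembering that inhibition only slows the loss.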